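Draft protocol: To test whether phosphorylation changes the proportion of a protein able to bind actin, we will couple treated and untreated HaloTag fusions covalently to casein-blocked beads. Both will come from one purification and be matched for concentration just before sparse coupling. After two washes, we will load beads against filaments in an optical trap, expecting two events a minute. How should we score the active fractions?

Comments: Unequal protein input would be the first concern, but matching concentrations deals with it. Less obviously, the draft assumes that a coated solid takes up nothing unaided, although numerous weak contacts can retain a solute. Even PTFE tubing seems to collect the dye indocyanine green, probably explaining its ring-shaped scanner images.

Here casein is the wall. Protein adsorbed there could inflate either fraction, and altered stickiness could masquerade as regulation. Blocked, covalently coupled beads can give a solitary event, probably as load pulls such protein away, so add these steps.

1. Incubate blocked, ligand-free beads with each full fusion, then wash and assay identically.
2. Give each bead three minutes of verified filament contact.
3. Require two separate loaded events for activity. Improve washing or raise the cutoff if ligand-free beads pass.
4. Report single-event beads separately, retain them in the total, and exclude their lifetimes.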